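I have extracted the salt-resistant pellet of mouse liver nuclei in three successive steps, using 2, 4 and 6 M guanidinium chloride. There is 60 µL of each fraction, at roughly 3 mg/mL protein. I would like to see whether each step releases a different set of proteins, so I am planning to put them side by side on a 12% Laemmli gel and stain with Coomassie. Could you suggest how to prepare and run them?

You can load these without cleanup, but the run needs one interruption. Guanidinium precipitates dodecyl sulfate and upsets stacking, so an ordinary run risks obstructed wells and distorted lanes.

First bring all three fractions to 3 M so that neighbors migrate alike. Add 12 µL of 8 M guanidinium chloride to the 2 M fraction, 20 µL of water to the 4 M fraction, and 60 µL of water to the 6 M fraction. Calculate equal protein loads from the new concentrations.

Mix four volumes of sample with one of 5× Laemmli buffer, boil, and load promptly. Run at 80 V until precipitate has formed in the wells and the dye has entered the stacking gel. Wait for both, or you may rinse away your sample. Then switch off, flush the wells, replace the running buffer in the gel compartment, and finish normally.

The precipitate is expected, and enough protein should enter for Coomassie staining. Recovery has not been established, so check for losses using a known protein mixture with and without guanidinium, several lanes apart.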